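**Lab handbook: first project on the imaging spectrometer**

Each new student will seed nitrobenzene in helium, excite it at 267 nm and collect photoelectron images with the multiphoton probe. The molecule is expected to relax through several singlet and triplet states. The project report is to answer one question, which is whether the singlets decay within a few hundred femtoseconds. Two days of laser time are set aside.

1. Confirm which states the report concerns. Multiphoton imaging misses a picosecond step that nitrobenzene shows in solution, so calling an unseen triplet too fast to detect would first require broadband transient absorption. This project concerns only the femtosecond singlets, which imaging follows well.
2. Measure the pump–probe cross-correlation, because time zero and the instrument response determine how short a decay you can resolve.
3. Record pump-only and probe-only images, so that you can subtract electrons produced by either beam alone.
4. Scan from about −0.5 to 1.5 ps in steps well below the response width. This captures the baseline, the decay and the level that follows it.
5. Repeat the scan with the delays shuffled, so that drift cannot imitate kinetics.
6. Fit exponentials convolved with the response. Include an offset, because longer-lived signal would otherwise distort the fast decay.

Report the singlet decay and its uncertainty from the images alone. No solution measurement is needed.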